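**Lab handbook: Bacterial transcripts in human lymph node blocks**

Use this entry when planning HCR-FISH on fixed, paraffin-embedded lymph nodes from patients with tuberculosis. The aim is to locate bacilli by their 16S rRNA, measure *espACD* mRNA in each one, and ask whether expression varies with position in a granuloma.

In paraffin-embedded mouse lung, heat retrieval labels some *M. tuberculosis* bacilli while missing others. Pretreating the envelope reveals more, brightens them and allows single-operon mRNA detection, possibly by improving probe entry. Its performance in human tissue is unproven, so treat it as a starting point.

Labs also differ in their results. Before purifying esterases, run our usual lysozyme/achromopeptidase treatment with probes for 16S, an mRNA known to be expressed and a negative control. Clear rRNA with little specific mRNA calls for the procedure below.

Use rehydrated 5 µm sections and 100 µL volumes containing 200 U SUPERase·In to protect the RNA. Work at 37°C unless stated. The reasons describe each step's aim, and some steps may be dispensable.

1. Target capsule glucans with 1 µg/mL amylase and 1:1000 pullulanase in 20 mM sodium acetate, pH 5, for 1 hour.
2. Loosen lipids with 1% SDS in PBS for 15 minutes at room temperature.
3. Digest protein with 10 µg/mL proteinase K in 10 mM Tris, pH 7, for 10 minutes.
4. Target wall peptides with 30 U achromopeptidase in 10 mM Tris, pH 8.5, for 40 minutes.
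5. Permeabilize further with 0.2 M HCl for 2.5 minutes.
6. Target mycolate esters with 1 mg/mL *M. smegmatis* trehalose dimycolate hydrolase and 1.5 mg/mL mycobacteriophage lysin B in 50 mM Tris, pH 8, 100 mM NaCl and 25 mM MgCl₂ for 2 hours.
7. Cleave peptidoglycan with 10 mg/mL lysozyme in Tris-EDTA, pH 7, for 1 hour.
8. Loosen crosslinks in Tris-EDTA at 95°C for 15 minutes, then cool gradually, wash and prehybridize.

Compare the result with an adjacent, routinely treated section, keeping the mountant and imaging settings identical. Once specific mRNA signal improves, process the study blocks this way.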